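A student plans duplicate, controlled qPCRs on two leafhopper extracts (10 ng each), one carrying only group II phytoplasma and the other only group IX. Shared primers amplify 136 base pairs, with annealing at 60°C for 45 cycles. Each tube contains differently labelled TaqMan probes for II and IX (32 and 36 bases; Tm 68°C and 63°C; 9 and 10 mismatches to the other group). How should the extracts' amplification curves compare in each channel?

The shared primers should amplify the 136-base-pair product from both extracts, but a channel reports that product only if its probe anneals and is cleaved by the polymerase.

Could either probe also bind the other group's product? Nine mismatches in 32 bases, or ten in 36, amount to about 28% of positions. That would lower the melting temperature by very roughly 25°C or more, far below the 60°C annealing step, so neither probe should give a cross-signal even over 45 cycles. The matched probes both have melting temperatures above 60°C. The IX probe's smaller margin may reduce its brightness, but should still allow clear detection. Threshold cycles need not be equal, because 10 ng of mostly insect DNA can contain very different amounts of phytoplasma.

In the II channel, the group II extract should give a sigmoidal curve in both duplicates while the group IX extract stays at baseline. In the IX channel, only the group IX extract should rise, with the group II extract remaining flat.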